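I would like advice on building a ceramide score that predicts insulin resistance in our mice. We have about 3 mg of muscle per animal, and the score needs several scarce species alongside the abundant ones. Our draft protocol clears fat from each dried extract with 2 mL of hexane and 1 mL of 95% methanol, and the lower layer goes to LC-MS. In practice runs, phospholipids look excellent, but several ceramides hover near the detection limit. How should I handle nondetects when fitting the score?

First, reduce the water in your methanol to an accurately measured 2%, because the cleanup may be creating those nondetects. Relative to dry methanol, expect ceramide signal to fall by over half at 5% water but only about a quarter at 2%, whatever the chain length. The lower amount still clears most fat and retains phospholipids. Add deuterated ceramide before extraction; it corrects losses but cannot rescue undetectable peaks. Check both layers using pooled muscle, then run the animals and treat any remaining nondetects as values below the detection limit.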